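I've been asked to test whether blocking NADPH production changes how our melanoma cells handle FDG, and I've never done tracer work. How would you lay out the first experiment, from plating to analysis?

I'd compare vehicle with the G6PD inhibitor G6PDi-1, which blocks a major NADPH source. Arrange radiation training and rehearse without tracer first.

Plate 150,000 cells per well in 12-well plates, in triplicate. Next day, treat with 10 or 50 µM inhibitor for two hours. Include cell-free blanks, a cytochalasin B control (20 µM) and a nonradioactive plate to confirm that NADPH/NADP+ falls.

Add 100 kBq FDG per well for 60 minutes at 37°C in 5 mM glucose medium, keeping drugs present. Wash three times quickly with ice-cold PBS, lyse in 0.1 M NaOH and gamma count alongside a dose standard.

Subtract blanks, correct for decay (half-life 110 minutes) and report percentage of dose per mg protein across three independent runs. Counts measure retention, so add radio-HPLC if you need metabolites.

G6PDi-1 can raise uptake and even oxidised FDG products where G6PD knockdown doesn't. This may vary between lines, so check any effect by separately knocking down G6PD and its endoplasmic reticulum counterpart, H6PD.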